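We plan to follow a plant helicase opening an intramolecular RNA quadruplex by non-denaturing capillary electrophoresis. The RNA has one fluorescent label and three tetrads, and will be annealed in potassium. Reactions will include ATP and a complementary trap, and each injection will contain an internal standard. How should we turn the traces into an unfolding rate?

Best answer: Variable injection is the familiar worry, and your internal standard handles it. Think instead about whether different molecules can end up giving the same signal, because assigning it all to one inflates the answer. Sugar engineers encounter this when they count lost probe binding as successful modification, although chains lacking the probe's target sugar fail to bind as well.

Your duplex peak could collect strands from both intramolecular and intermolecular quadruplexes. In gel assays, the latter can provide the entire product while the former stays folded. Whether your enzyme does this is unknown, but fitting duplex alone risks reporting unfolding that never occurs.

Take the rate from the intramolecular peak's disappearance. Identify peaks with folded RNA, preformed duplex and lithium-annealed RNA, in which intermolecular material should dwindle. Don't assume the order seen on gels, and use a gel if the forms won't separate. Divide every RNA peak by their combined signal, correcting areas for migration time. If the intramolecular fraction falls further than with trap alone, fit it to c + A·exp(−kt), and report k as an apparent rate alongside its starting abundance.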